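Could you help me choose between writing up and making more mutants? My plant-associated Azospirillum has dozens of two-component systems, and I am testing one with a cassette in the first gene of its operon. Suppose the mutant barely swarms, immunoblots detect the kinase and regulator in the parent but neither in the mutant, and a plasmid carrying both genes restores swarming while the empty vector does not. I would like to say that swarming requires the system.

Most people would write up the rescued mutant, and here that is right. A single disruption can mislead when it leaves one protein without its partner, because rescue then restores both function and partnership. That ambiguity normally calls for a double mutant, which for Burkholderia BprRS swarms well although the singles do not. Your blots, however, would show that neither protein is made, so there is no leftover partner, and restoring both genes rescues the defect. Skip the extra mutants and report that the system is required under your conditions.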